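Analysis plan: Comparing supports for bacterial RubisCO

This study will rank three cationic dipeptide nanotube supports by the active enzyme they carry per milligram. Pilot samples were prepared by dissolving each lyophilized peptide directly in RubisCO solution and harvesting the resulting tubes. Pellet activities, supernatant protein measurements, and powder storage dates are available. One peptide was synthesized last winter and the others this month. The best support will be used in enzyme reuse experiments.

Pilot samples will not determine the ranking, because free monomer can suppress RubisCO and thereby favor older, partly assembled powder. Each peptide will instead assemble alone for three days. We will sediment the tubes (400,000 g, one hour, 4 °C), discard the liquid, resuspend, and only then bind enzyme for 16–20 hours at 4 °C. Ranking will use repelleted activity / (free-enzyme specific activity × scaffold mass). Because this inhibition may not generalize, each peptide will also be tested as monomer and as isolated tubes, at equal concentrations, against enzyme alone.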